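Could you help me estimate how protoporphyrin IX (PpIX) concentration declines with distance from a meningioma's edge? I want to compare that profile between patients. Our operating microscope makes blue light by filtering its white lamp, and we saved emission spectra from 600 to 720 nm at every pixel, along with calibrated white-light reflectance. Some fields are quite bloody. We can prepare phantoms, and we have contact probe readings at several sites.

The filtered lamp is the detail that matters. Its leaked light reflects from tissue and can overwhelm autofluorescence, tilting the background upward. Forcing a decline would probably depress weak PpIX estimates and make your profiles end too early.

1. Fit nonnegative PpIX and photoproduct spectra plus b₀ + b₁(λ − 660)/60, with **both background coefficients unrestricted in sign**.
2. Obtain the PpIX amplitude's 99.99% confidence half-width from s²(AᵀA)⁻¹, where s² is residual variance and A is the design matrix. Count a detection only where the amplitude exceeds it. Keep undetected pixels, with their uncertainties, in the profiles, since blood can raise detection limits tenfold or more.
3. Divide amplitudes by Rx·Rm^p, using reflectance at 465–485 nm for Rx and 625–645 nm for Rm. Determine p, limits on the correction factor and the concentration scale from phantoms spanning realistic absorption and scattering. Distrust this correction below about 1% blood.
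4. Compare the results with your probe readings.

The bias from a forced decline is inferred rather than measured. Gauge it by adding known PpIX signals to blank spectra and refitting both ways.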